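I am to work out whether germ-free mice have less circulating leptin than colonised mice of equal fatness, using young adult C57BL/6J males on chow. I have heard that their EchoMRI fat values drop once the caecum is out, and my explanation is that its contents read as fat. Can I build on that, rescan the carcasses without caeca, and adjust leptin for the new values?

My explanation is likely but unproven. The drop varies, reaching as much as half, and death, dissection or real fat leaving with the caecum could contribute. Conventional mice actually read fatter after the same procedure, so I cannot treat rescanning as a correction.

Weighed depots would give me a workable adiposity index free of caecal contents. I will remove the caeca, then have a colleague, blind to group and caecal size, dissect and weigh interscapular brown, inguinal white and visceral white fat to set boundaries. I will adjust leptin for those weights.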